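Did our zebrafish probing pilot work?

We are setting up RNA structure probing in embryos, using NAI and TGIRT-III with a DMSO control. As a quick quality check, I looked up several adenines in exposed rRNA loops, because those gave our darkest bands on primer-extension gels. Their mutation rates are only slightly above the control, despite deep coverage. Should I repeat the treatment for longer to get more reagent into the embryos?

Look at the other three bases before repeating anything. Your gels detected stops, where NAI gives strong adenine signal. When TGIRT-III records the adducts as mutations, adenine can come last, making it a poor sole test of uptake. Calculate NAI minus DMSO rates separately for A, C, G and U in those exposed loops. Clear increases at C, G and U mean the reagent got in, and weak adenines elsewhere should not alone be called paired. If all four are flat, troubleshoot the protocol. Evidence for this ranking is sparse, so confirm it across replicates.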